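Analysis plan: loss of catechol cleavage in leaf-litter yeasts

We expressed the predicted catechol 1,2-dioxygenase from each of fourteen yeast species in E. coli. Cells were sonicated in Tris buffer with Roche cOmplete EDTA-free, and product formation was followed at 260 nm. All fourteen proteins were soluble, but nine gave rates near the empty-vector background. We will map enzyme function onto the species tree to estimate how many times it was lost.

The nine weak candidates will be coded as inconclusive until retested. The protease inhibitor cocktail in our buffer can remove over nine tenths of a yeast catechol dioxygenase's activity, so mapping the present scores could turn inhibitor sensitivity into apparent evolutionary losses. The evidence comes from one enzyme, and we will check whether ours behave similarly.

1. We will split fresh pellets and lyse them cold at pH 7.5, with and without cocktail, omitting EDTA throughout.
2. We will assay immediately, since freezing or overnight refrigeration can also cost activity. Reactions will contain 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 25°C. We will include a known-active control and subtract empty-vector slopes at 260 nm.
3. We will add cocktail to some inhibitor-free lysate at the original dose and exposure time.

A gene whose activity appears on omission and falls on addition will be coded as functional. Persistent negatives will be examined for iron loading, tag effects and other substrates. Only then will we reconstruct losses on the tree.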